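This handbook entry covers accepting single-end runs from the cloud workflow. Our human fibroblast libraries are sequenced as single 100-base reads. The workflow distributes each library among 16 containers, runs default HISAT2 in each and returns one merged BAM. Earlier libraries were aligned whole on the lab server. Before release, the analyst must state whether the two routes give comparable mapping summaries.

Sixteen containers means sixteen separately learned sets of splice sites. Each probably misses alternative placements, making some multimapped reads look unique.

1. Align one library both ways, because evidence for the effect's size is limited.
2. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because alignment rate hardly moves. For single-end data, expect up to about 1% more unique reads and a few percent fewer secondary alignments.
3. Use one route for all libraries being compared, since this gain comes from processing and does not demonstrate better accuracy.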